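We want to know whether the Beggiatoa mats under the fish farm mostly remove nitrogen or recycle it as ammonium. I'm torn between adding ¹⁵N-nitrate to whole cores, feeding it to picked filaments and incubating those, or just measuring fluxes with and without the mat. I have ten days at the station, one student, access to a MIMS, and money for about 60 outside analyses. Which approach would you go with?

I'd add ¹⁵N-nitrate to whole cores, because that measures both fates with the mat's gradients intact. Picked filaments are easily damaged and carry other bacteria, while plain fluxes can't separate nitrate-derived ammonium from the large release from farm waste.

The main trap is the vacuolar nitrate store, which dilutes the tracer and makes short incubations underestimate both rates. Even days of preloading may leave much of it unlabelled, so measure its ¹⁵N fraction.

1. On days 1 and 2, collect about 17 cores and use two to test timing and MIMS signal. Keep them dark, gently stirred and at bottom-water temperature and oxygen.
2. On days 3 to 5, preload seven intact cores and four with the mat removed, maintaining about 50 µM ¹⁵N-nitrate. Keep four unlabelled for backgrounds and natural fluxes. Watch for filaments resurfacing in the stripped cores.
3. On days 6 and 7, pick, rinse and freeze-thaw filaments from three preloaded cores for the store's starting ¹⁵N fraction. Seal the other cores and sample four times over roughly two to six hours, keeping oxygen within 20% of its starting value. Measure masses 29 and 30 on the MIMS, and freeze filtered water for ammonium and nitrate.
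4. On day 8, pick filaments to check whether that fraction has changed, then extract the top 2 to 3 cm with 2 M KCl, since much of the labelled ammonium stays in the sediment. Leave the last two days for analysis and repeats.

Compare ¹⁵N-ammonium production with ¹⁵N in N₂, counting excess mass 29 once and mass 30 twice. Divide by the store's ¹⁵N fraction to include unlabelled product. Sediment denitrifiers may draw on more highly labelled water nitrate, so calculate N₂ with both fractions. Sediment ammonium includes label from preloading, so compare that inventory with N₂ production over the whole exposure, using a short sealed incubation each day.

You can measure ¹⁵N-ammonium on the MIMS after hypobromite oxidation, saving outside analyses for nitrate labelling and cross-checks. Otherwise, allocate 32 to water ammonium, 8 to sediment extracts, 12 to nitrate and 8 to backgrounds.

Picked filaments become the better choice if you need to attribute the activity to Beggiatoa itself, or if the mat won't survive coring.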